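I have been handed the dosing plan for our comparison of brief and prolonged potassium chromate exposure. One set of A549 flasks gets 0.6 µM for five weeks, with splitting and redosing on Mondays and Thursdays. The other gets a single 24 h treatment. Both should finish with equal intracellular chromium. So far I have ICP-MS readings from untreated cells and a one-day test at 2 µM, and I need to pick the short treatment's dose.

My instinct is to dose the short arm higher. Cells trap chromium as Cr(III), and constant uptake with daily doubling would give a plateau at twice the first day's level. But passaged A549 cells can settle at about a third of that first level, even with fresh chromate and reduced growth. My instinct could be wrong about sixfold, so I need to measure the long arm before choosing anything.

First, I will pilot 0.6 µM for two weeks, sampling weekly to see whether the level is steady. Harvest density, medium volume and time since dosing must stay fixed. I will divide each digest's chromium amount by the product of cell number and mean cell volume.

For the standards, I can plan on chronic cells holding 60–100 times the medium concentration, so around 50 µM. Digest equivalents of roughly 10–250 µM should cover that. One-day samples run nearer 260 times the medium, so any repeat at 2 µM will need diluting.

Once I have the plateau, I will subtract untreated background from both burdens and calculate:

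Matching dose = 2 µM × chronic burden / burden after 24 h at 2 µM.

I expect something near 0.2 µM. That is far below my test dose, and proportionality may not hold there. I will therefore try 0.05, 0.1, 0.2, 0.35 and 0.6 µM at the long arm's harvest density and interpolate. Matching density could itself narrow the gap.

At week five, I will verify the match in sister flasks. I also want samples a day after feeding and just before the next feed, in case harvests miss a peak, plus spent medium to check for depletion.

The reason for the low plateau is unsettled, and these ratios rest on little evidence. They tell me where to start, and my own measurements will set the dose.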